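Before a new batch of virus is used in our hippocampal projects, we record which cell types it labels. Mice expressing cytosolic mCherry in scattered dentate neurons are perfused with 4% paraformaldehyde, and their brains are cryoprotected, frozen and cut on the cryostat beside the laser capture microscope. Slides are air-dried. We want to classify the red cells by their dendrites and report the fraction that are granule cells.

Most people would simply image the mCherry, and that is correct here. Soluble reporters vanish when unfixed tissue is frozen, thawed and air-dried, apparently by leaking from damaged cells. Such tissue needs a transmembrane fusion like ChR2-YFP for dendrites, or a pilot of fresh embedding, cold handling and rapid dehydration for somata. These brains were fixed before freezing, so their mCherry is crosslinked in place.

1. **Keep the existing reporter.** It fills the processes that you need to see.
2. **Cut sections at about 40 µm.** Thicker sections contain more of each dendritic tree.
3. **Dry the slides in the dark, rinse in PBS and coverslip with aqueous antifade medium.** Drying helps adhesion, while darkness and antifade limit bleaching.
4. **Collect confocal stacks from evenly spaced sections.** Regular sampling avoids favoring the brightest area.
5. **Score cells by position and branching.** Granule cells send spiny dendrites from the granule layer into the molecular layer.
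6. **Divide granule cells by all labeled cells for each mouse.** Report the number of ambiguous cells too, since sectioning truncates some arbors.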